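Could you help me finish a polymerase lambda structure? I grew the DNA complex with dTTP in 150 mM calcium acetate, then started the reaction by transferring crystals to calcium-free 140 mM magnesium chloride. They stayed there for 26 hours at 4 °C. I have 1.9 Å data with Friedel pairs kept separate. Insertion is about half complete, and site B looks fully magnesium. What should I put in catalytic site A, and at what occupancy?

Begin with 0.7 calcium and 0.3 magnesium sharing the site. Calcium from your growth drop can still dominate there after B has exchanged completely. Your product built up over 26 hours, whereas the metal density records only the moment you froze the crystal.

1. Refine the two occupancies with a combined limit of one, keeping B-factors similar to those of the surrounding oxygens. Give site B and the reactant/product fractions their own parameters.

2. Rerun with the starting proportions reversed and see whether the answers agree.

3. Cross-check by refining calcium alone to occupancy p. For a full site, the calcium fraction is about (18p − 10)/8, since calcium ions have 18 electrons and magnesium ions have 10.

4. Loosen the distance restraints. A mixture should fall between magnesium's 2.1 Å and calcium's 2.3-2.5 Å.

5. Look for an anomalous peak at A, trusting its absence only if phosphorus or sulfur peaks appear.

Report approximate occupancies. My starting values have a narrow basis, so let your data overrule them.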